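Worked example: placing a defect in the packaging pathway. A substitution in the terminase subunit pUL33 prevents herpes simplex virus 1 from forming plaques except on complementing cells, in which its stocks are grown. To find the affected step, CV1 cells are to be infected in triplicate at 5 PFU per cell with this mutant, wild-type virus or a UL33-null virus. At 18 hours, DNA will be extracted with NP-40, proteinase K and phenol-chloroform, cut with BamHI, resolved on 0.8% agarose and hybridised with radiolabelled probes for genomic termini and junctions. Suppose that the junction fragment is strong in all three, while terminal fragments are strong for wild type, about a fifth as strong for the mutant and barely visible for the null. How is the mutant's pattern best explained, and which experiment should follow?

Terminal fragments report free genome ends, so the first thing to consider is whether the mutant's ends simply arrived with the inoculum. At 5 PFU per cell and roughly 10 to 100 particles per PFU, you add perhaps 50 to 500 genomes per cell. Only some enter, and many of those lose their ends by joining. By 18 hours, replication yields roughly ten thousand or more copies per cell, with wild type cleaving a substantial share. Input should therefore contribute a few percent of the wild-type terminal signal or less. More usefully, your null measures this background at the same multiplicity, and it is barely visible. The mutant stock would need many times more genomes per PFU than the null to reach a fifth of wild type. That is unlikely, and an early harvest would check it.

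Could complementation or rescued virus explain the signal? Any pUL33 carried in from the complementing cells should help the null too. Wild-type recombinants common enough to give this much cleavage would produce obvious plaques on ordinary cells.

The strong junction signal shows that all three viruses replicate their DNA, and the mutant's termini are best explained by real but reduced cleavage of new concatemers. A fivefold reduction alone would more likely give small plaques than none, so suspect a further failure to complete packaging or retain the DNA. Your total-DNA extraction cannot distinguish a packaged genome from a cut that led nowhere.

Next, run a DNase protection assay on all three infections, digesting half of each lysate before proteinase K and probing the L and S termini separately. Pair it with pulsed-field electrophoresis to look for 152 kb monomers. Ends without monomers would indicate abortive cleavage, while monomers that are DNase-sensitive would indicate failed encapsidation or retention. Protected full-length genomes would place the remaining block after packaging, where capsid gradients and electron microscopy could locate it.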